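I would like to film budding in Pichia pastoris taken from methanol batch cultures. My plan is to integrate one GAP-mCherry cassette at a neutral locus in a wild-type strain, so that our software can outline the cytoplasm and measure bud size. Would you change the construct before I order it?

Your construct is suitable. One GAP-driven copy is a problem when it replaces native MIT1, because the cells then have too little activator and grow slowly on methanol. That design calls for a second copy and a growth comparison with a native-promoter strain. Yours leaves MIT1 intact, and methanol growth does not rely on how much mCherry the cassette supplies. Order the single-copy construct, confirm integration and brightness in the ordinary way, and start filming.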